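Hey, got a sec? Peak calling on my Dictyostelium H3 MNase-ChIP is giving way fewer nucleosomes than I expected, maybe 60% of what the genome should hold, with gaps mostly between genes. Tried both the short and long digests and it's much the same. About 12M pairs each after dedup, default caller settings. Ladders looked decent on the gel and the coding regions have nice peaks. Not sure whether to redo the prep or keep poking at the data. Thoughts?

Keep poking at the data. Good ladders and coding peaks suggest the prep is fine, and 12M pairs is ample for a 34 Mb genome. My bet is that the extremely AT-rich intergenic DNA is underrepresented and falls below the caller's threshold.

PCR bias is the first suspect, since both digests look alike, although MNase also prefers AT-rich DNA. Next is mapping, because low-complexity reads get dropped by MAPQ filters. Some gaps will also be real, as promoters and terminators are nucleosome-depleted, so genome size divided by repeat length overestimates the count.

To separate these, plot coverage against GC content for ChIP and input, and view a few gaps with and without the MAPQ filter. If reads reappear, it's mapping, so relax the filter or mask those regions. If weak, regular peaks are there, call on fragment midpoints from 120 to 180 bp inserts with a lower or local threshold, and set the genome size explicitly. If input is empty too, qPCR a few gaps and coding sites in the pre-library DNA and the library. Loss only in the library points to amplification.

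In that case, remake libraries from leftover ChIP DNA with KAPA HiFi, minimal cycles and extension at about 60 to 62 °C. If the DNA was already missing, a digest of naked genomic DNA will help separate MNase bias from real depletion. Avoid heating gel slices, which loses AT-rich fragments.

If promoter gaps remain, plot the lighter digest's fragments under 140 bp alone, scaled to their own total, since even light MNase can cut fragile nucleosomes that short. Whether this applies in Dictyostelium is uncertain, so look for peaks that fade in the longer digest and exceed GC-matched background.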